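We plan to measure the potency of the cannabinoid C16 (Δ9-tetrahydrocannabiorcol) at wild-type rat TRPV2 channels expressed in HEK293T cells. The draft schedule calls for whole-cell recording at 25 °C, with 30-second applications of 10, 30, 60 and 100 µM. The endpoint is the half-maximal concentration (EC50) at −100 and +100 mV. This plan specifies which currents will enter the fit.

**Amendment to acquisition.** In HEK293T cells expressing rat TRPV2, C16 currents are small without prior heating. Heating enlarges them greatly, but at 25 °C they remain far from a plateau after minutes. Readings at 30 seconds would underestimate steady-state currents and could distort the curve.

Each cell will therefore be primed at −70 mV, without agonist, by one ramp from 25 to about 60 °C at 5 °C/s, and then recorded at 42 °C. From a holding potential of 0 mV, we will ramp from −100 to +100 mV at 0.4 V/s every second.

**Eligible data.** We will use one cell per coverslip, because heat can reach its neighbors. Each concentration must reach a plateau. Vehicle and untransfected controls will receive identical heating.

**Calculation.** We will subtract the agonist-free baseline at 42 °C, since warmth itself can evoke current. At each voltage, we will fit I = Imax × cⁿ/(EC50ⁿ + cⁿ), where c is concentration and n is the Hill coefficient.

**Reporting.** If the curve still climbs steeply at 100 µM, the solubility limit, we will declare the EC50 unresolved. Otherwise, we will report an apparent EC50 for primed channels at 42 °C.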